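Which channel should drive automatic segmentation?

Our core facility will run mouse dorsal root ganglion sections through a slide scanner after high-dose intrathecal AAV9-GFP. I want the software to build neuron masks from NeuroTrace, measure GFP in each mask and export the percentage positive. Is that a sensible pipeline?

Keep the NeuroTrace masks, but their percentage may run low. In such ganglia, some intensely green neurons lack NeuroTrace and so get no mask. In unsaturated scans of your brightest ganglia, find those with visible nuclei and add them to both numerator and denominator. If your conclusion shifts, try this on every slide and export both values, since the correction is unvalidated and could overcount. Satellite glial nodules also replace some neurons, so score damage separately, for instance blind on hematoxylin and eosin. With lesions present, call your output a percentage of survivors.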